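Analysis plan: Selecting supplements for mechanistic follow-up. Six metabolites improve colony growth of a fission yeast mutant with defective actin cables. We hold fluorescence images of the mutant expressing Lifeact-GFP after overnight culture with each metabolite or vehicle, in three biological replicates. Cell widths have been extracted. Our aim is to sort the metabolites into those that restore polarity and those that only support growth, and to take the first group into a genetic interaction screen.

No metabolite will be classed as growth-only from the existing images. Lifeact can itself partly normalise mutant shape, which could shrink treatment effects and exclude our best candidates. Evidence for this is limited to one mutant and one supplement, so we will test it directly.

1. Untagged measurements. We will score width at the septum, septum curvature, septum number and calcofluor intensity as separate outcomes. Growth will be measured in the same cultures, because colony rescue may be absent overnight in liquid.

2. Reporter comparison. This step governs all classification. Wild type and mutant will each be imaged with and without Lifeact-GFP, under vehicle and each metabolite. A more normal vehicle-treated mutant with the reporter will indicate suppression. Neither growth data nor persistently dispersed patches will substitute for this comparison.

3. Estimation. Within each biological replicate, R = vehicle width − treated width, and masking M = R(untagged) − R(tagged). We will report means and 95% confidence intervals across replicates. If the reporter shifts baseline or response, classification will use untagged cells, with actin examined by phalloidin.

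4. Degradation. Where a degrading enzyme is known, we will delete it and measure growth across twofold dilutions. A higher required dose will favour breakdown products, and stronger rescue will favour the intact molecule. No change will be recorded as ambiguous, since other routes may suffice.

5. Repeat imaging. The deletion background will be imaged at an effective dose against untreated double mutants, because the deletion alone may improve shape.

6. Confirmation. We will test breakdown products and, separately, importer deletions. Intracellular action of the intact molecule predicts weak rescue by products and none without import.

Metabolites that improve untagged morphology in either background will advance. Those that improve growth while clearly defective untagged cells remain unchanged will be listed as having no detected structural effect.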